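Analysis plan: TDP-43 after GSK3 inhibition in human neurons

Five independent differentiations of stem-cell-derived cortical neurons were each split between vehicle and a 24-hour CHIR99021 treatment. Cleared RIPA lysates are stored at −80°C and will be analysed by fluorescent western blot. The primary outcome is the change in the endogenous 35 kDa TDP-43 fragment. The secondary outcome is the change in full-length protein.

The customary probe would be Proteintech 10782-2-AP, whose immunogen overlaps the fragment. However, it can detect the intact protein without reliably detecting basal fragment, which would conceal even a reduction exceeding 50%.

**Detection.** We will use mouse monoclonal Abcam ab57105. After separation on 4–12% gels and wet transfer to PVDF, membranes will receive primary at 1:1,000 overnight at 4°C, followed by near-infrared anti-mouse secondary.

**Qualification.** Support for this choice is limited, comes from neuroblastoma cells and is inconsistent across laboratories. We will therefore test both antibodies on spare vehicle lysate and proceed only if the fragment would remain quantifiable below half its starting intensity. Material permitting, TDP-43 knockdown will confirm its identity.

**Quantification.** Each band will be measured from raw data in which it is unsaturated, with local background subtracted and spill from 43 kDa ruled out. Fragment/loading control, fragment/full-length and full-length/loading control will be expressed relative to matched vehicle.

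**Interpretation.** A decline in both fragment ratios will be reported as less soluble fragment, without assigning a mechanism.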